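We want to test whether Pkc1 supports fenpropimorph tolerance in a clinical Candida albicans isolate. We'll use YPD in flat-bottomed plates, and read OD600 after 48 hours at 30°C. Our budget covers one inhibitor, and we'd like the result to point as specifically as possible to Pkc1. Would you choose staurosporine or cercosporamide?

Whenever a probe is mixed with a drug, I ask whether the two are compatible before asking how selective the probe is, because antagonism can conceal a real role for the target. That requires an unfavourable pair, however. Cercosporamide and terbinafine form one, probably through inactivation, so terbinafine experiments need staurosporine.

Your drug also blocks ergosterol synthesis, but the trouble doesn't extend across the pathway. Cercosporamide is known to enhance fenpropimorph in C. albicans. With both inhibitors suitable, selectivity can decide, so buy cercosporamide.

Titrate it alone and use the highest concentration that preserves about 90% of growth. Run the fenpropimorph gradient with and without it, including doses that alone inhibit by less than half. Normalise each blank-corrected series to its fenpropimorph-free control, and compare MIC80 values in the normal way.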